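When does a stimulus become an injury? Give stem-cell-derived brain vessel cells, grown without serum, a cytokine mixture at doses customary for other vessel cells, and the layer develops holes. Nobody knows why they are so sensitive, but you intended inflammation and are measuring cell loss.

Or give yeast mating pheromone with sorbitol. Many die, again for unknown reasons, and the corpses can glow red, as though they had chosen just one of two signalling responses. Both treatments exceed what the cells tolerate, and the damage passes for biology.

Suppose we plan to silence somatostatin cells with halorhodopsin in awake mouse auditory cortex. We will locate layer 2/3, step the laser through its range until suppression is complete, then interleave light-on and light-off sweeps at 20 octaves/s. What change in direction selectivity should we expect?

Notice that we reach the largest dose before measuring anything, and whatever it breaks may stay broken. Our laser series corresponds to the cytokines, and our circuit to the cell layer. Removing too much inhibition can erase sound responses and leave cortex permanently bursting. Both trial types would inherit that state, so we might see little change and wrongly dismiss these interneurons.

That masking is an inference, the risk is unquantified, and bright light gives different results in different labs. So check. Record before any light, then replace the full series with brief pulses rising from dim. Stop at the first clear increase in spontaneous firing, around 25–100%, and stay there. Trust the comparison only if light-off firing, burstiness and sound responses match the baseline after calibration and at the finish.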